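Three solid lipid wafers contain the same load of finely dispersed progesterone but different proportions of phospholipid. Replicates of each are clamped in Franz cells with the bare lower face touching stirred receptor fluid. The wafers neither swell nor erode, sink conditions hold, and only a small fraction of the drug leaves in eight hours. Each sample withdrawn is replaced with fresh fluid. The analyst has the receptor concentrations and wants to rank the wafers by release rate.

Begin with the path the drug travels. When a synthetic membrane separates vesicles from the receptor, it can retard each formulation differently, so rates, lags and retention must be compared across membranes. These wafers touch the fluid directly. No membrane contributes to their rates, and the ordinary analysis applies.

As drug leaves, a depleted layer of thickness h grows inside the wafer. The amount released per area, Q, is proportional to h. By Fick's law, the flux dQ/dt is proportional to 1/h, and hence to 1/Q. Integrating makes Q² proportional to time, so Q = k√t.

To obtain Q, count all the drug that has arrived. A receptor of volume V at concentration C holds CV. Earlier samples, each of volume v, removed vS, where S is the sum of their concentrations. Dividing by the exposed area A gives Q = (CV + vS)/A.

Fit the linear portion of Q against √t for each cell. Compare the mean slopes k with confidence intervals, and rank the wafers accordingly.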